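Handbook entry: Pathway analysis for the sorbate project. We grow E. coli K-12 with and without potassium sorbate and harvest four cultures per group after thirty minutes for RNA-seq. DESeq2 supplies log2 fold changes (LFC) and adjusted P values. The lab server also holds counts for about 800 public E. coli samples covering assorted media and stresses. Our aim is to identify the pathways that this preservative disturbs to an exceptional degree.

Each fold change arises from both the treatment and the gene's general readiness to vary, called transcriptional plasticity (TP). A doubling can be extraordinary for an essential enzyme and trivial for a stress protein. Enrichment on raw LFC therefore favors habitual responders.

1. Prepare the public counts, because our two conditions cannot reveal a gene's range. Remove genes under 150 bp, normalize by trimmed mean of M-values, and convert to reads per kilobase per million (RPKM).
2. Exclude unreliable data. Discard genes unexpressed in over 1% of samples or in the bottom 1% of Shannon diversity, and samples with over 5% of genes unexpressed.
3. Calculate each gene's mean and standard deviation (SD) of log2(RPKM + 1). Fit SD against mean by LOESS (span 0.7, degree 1). Set TP to the residual plus the average fitted SD, which separates variability from expression level.
4. Retain sorbate genes with a TP value and adjusted P < 0.05. Confirm a positive Spearman correlation between TP and |LFC|. Without one, or with too few genes for a stable curve, skip the adjustment.
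5. Fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for induced and repressed genes. This is the crucial step, since it gives the response expected from plasticity. Logarithms restrain extremes.
6. Calculate sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value. Absolute scores should now be nearly uncorrelated with TP. Otherwise, revisit the span.
7. Sort from highest to lowest and run preranked enrichment. Repeat with the same genes' LFC, marking pathways gained, lost, or consistent at adjusted P < 0.1. Lost pathways may still respond, but within their usual range.
8. Report a Wald ranking too, because the adjustment has not been shown to beat it. Verify gained pathways independently, for example by measuring metabolites.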